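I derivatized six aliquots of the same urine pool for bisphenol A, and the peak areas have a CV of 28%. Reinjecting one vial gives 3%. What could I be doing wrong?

The 3% on reinjection points to sample preparation, most likely uneven derivatization. Check these in order:

1. Residual water or marginal reagent can limit the reaction. Dry extracts completely for silylation, or check for pH near 10 for dansylation. Use fresh reagent in excess and heat evenly.
2. Extraction recovery may vary. Add labelled BPA at the start and compare area ratios.
3. Background BPA may differ between tubes. Use baked glassware and PTFE-lined caps.
4. Deconjugation, if used, may be incomplete. Check the pH and add more enzyme.

Next, run triplicates of procedural blanks, solvent standards and one pooled extract split just before derivatization. Erratic blanks mean contamination, while scatter in the standards or splits implicates derivatization. If all are tight, look at extraction, hydrolysis and mixing of the thawed pool.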